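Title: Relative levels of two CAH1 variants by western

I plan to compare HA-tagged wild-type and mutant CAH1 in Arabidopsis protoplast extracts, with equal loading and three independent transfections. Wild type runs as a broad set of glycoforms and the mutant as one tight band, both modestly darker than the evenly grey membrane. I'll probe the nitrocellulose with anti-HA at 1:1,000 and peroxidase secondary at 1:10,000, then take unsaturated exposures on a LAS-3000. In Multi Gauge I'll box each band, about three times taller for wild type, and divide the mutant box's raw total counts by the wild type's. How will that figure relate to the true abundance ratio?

Your figure will be pulled towards one third, the ratio of the box areas, so it will understate the mutant unless its true level is already about a third of wild type or less.

Raw counts include the membrane background under every pixel, and the wild-type box collects three times as much of it. That would matter little for intense bands on a clear membrane, but yours are only modestly darker than the grey, so background makes up much of each total.

As an illustration, suppose each band contributes 60 units and background adds 100 to the small box and 300 to the large one. You would calculate 160/360, or 0.44, for equally abundant proteins. Equal loading and unsaturated exposures do not prevent this, and all three transfections would repeat the bias.

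Measure mean background per pixel in a nearby empty region, multiply by each box's area, and subtract that before dividing. Different box sizes are then fine, so keep the taller one to include all the glycoforms.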